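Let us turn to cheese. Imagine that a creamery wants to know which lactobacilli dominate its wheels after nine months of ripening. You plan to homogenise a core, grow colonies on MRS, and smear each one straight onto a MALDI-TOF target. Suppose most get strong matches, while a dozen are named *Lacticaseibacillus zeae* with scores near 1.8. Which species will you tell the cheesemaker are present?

A list copied from the screen could credit this cheese with a species it lacks and omit one it contains. Among isolates from probiotic supplements, spotted directly on a Microflex LT with the stock Biotyper 3.1.66 library, some *L. rhamnosus* are named *L. zeae* at 1.700–1.999. Looking down the runners-up won't rescue you, because *L. rhamnosus* is missing from their best matches.

Whether cheese isolates behave that way is unsettled, so your dozen have no species name until DNA supplies one. And don't reach for 16S sequencing, which does not reliably tell these relatives apart.

Instead, restreak them, extract DNA, and start with PCR using PrI/RhaII, alongside positive and negative controls. That pair amplifies *L. rhamnosus* and gives no product from *L. zeae*. Back up each positive with a second species-specific PCR. Negatives whose DNA is amplifiable go on to tests for *L. casei* and *L. paracasei*, with real *L. zeae* still a candidate.

So tell the cheesemaker that twelve identifications are pending, and put all twelve through the *L. rhamnosus* PCR.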